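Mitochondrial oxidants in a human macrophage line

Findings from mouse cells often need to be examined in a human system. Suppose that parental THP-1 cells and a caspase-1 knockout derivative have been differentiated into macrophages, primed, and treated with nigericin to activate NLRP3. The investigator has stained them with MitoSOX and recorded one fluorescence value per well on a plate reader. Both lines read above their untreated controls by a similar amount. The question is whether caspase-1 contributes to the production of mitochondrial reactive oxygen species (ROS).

These values cannot yet answer the question. Caspase-1 activates gasdermin D, so parental cells rupture while knockouts tend to remain. Well fluorescence is approximately cell number times brightness per cell, and a culture that is twice as bright will look unchanged if half of it is gone.

The remedy is to run the assay with and without glycine, which restrains rupture while allowing gasdermin D pores to function.

1. Plate each line in four conditions: unstimulated and stimulated, each with and without glycine.
2. Add glycine to 5 mM one hour before stimulation, and include it in every later solution for those wells, through to the reading buffer.
3. Before staining, assay supernatants for lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). **Glycine must reduce parental release to roughly the knockout level.** Six hours is a starting endpoint, but shorten it or use less nigericin if release stays unequal. SYTOX cannot replace this test because it enters through pores.
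4. Stain with 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm.
5. Subtract blanks and divide by the unstimulated value for the same line and glycine condition. Test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.
6. Confirm comparable cell counts, a baseline unaffected by glycine, and a smaller response with 20 µM MitoTEMPO added one hour before stimulation. Image some wells for misleading nuclear fluorescence.

A parental excess that appears with glycine supports a contribution previously concealed by lysis. Equal signals with matched LDH argue against a large contribution at that time.

Evidence for this approach is limited to mouse macrophages, so verify protection in THP-1 cells. Glycine neither corrects detachment or apoptosis nor separates direct mitochondrial injury from the effects of plasma membrane pores.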